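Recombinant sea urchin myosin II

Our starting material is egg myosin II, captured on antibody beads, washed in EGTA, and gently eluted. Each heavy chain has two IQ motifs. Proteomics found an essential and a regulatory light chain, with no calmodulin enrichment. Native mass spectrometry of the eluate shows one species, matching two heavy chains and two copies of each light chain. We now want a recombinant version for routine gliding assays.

A pulldown gives an incomplete parts list when washing empties some IQ sites and leaves only the tightest partner. Calmodulin can be missed that way in EGTA. In this preparation, however, the mass measured after washing accounts for four light chains on four sites. No site has been emptied, so the identified chains can be used as they stand.

1. Coexpress the heavy chain with the essential and regulatory chains, because together they account for the whole neck.
2. Purify by the normal myosin II procedure. A calcium pulldown and free calmodulin are unnecessary, since there is no vacancy to explain.
3. Run the product beside the egg protein on a gel. This routine batch check confirms that both light chains were expressed and assembled.
4. Phosphorylate the regulatory chain as usual, because nonmuscle myosin II generally needs this for activity.
5. Record gliding in standard motility buffer without extra light chains. Both partners stayed bound throughout isolation, so there is no loss to make up.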